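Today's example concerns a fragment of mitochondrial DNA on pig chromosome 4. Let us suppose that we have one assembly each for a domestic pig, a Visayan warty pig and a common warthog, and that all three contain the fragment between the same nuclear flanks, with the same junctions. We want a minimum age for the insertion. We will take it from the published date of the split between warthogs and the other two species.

Ask yourselves which measurement enters the answer. There is a real difficulty when we compute an age from sequence differences. Certain pig insertions differ from mitochondrial DNA by roughly 2% in some assemblies and roughly 10% in most, so an unlucky choice of genome makes them seem about five times younger. For that kind of date, we would compare many assemblies and examine the long reads behind any outlier.

But our date comes from a species split. All we ask of each assembly is whether the fragment occupies this position, and it does so whether its identity is 98% or 90%. Whatever produces that discrepancy has no route into our calculation. Nor are we relying on an absence, which a fragmented assembly could give falsely.

So we reason in the ordinary way. The same junctions in all three species point to one insertion, inherited from their common ancestor. It must be at least as old as the separation of their lineages. Take the published warthog split, with its stated range, and report that as the minimum age.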